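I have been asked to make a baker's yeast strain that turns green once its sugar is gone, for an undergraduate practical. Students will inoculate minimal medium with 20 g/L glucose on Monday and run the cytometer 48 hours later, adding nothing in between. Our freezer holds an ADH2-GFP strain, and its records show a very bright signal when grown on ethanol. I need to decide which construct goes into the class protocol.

I cannot go by those records. Yeast consuming their own ethanol after glucose runs out behave differently from yeast raised on ethanol, and ADH2 could be around thirtyfold dimmer in the students' flasks. SSA1 rises across this diauxic shift and peaks near 48 hours, so it is my first choice. HXT7 would suit a next-day class, peaking near 24 hours. Support for SSA1 is thin, so I will rehearse with all three in the class medium, tracking glucose and fluorescence against GFP-free cells, and keep whichever starts dim and finishes brightest.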